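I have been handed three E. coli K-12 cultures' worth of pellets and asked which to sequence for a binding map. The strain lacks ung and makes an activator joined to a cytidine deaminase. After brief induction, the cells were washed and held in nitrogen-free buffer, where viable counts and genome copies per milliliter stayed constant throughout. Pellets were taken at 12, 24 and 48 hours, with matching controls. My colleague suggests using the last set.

My first thought is whether 48 hours is too late. In cultures that are passaged under induction, editing can top out at around a day and then sink across promoters, probably because less damaged cells outgrow the edited ones. That requires some lineages to gain on others.

These cells were neither multiplying nor dying, and their genomes were not being copied. A growth deficit s changes the odds of being edited by 2^(−sg), and with g equal to zero, that factor is one. Without the glycosylase, the uracils should also largely stay put. Editing may level off as transcription slows or the enzyme decays, but I have no reason to expect a reversal. My colleague is right, and I do not need a pilot to hunt for a peak.

Here is what I will do.

1. I will extract DNA from the three 48-hour pellets and from the matching parent, empty-vector and deaminase-only controls.
2. Since replication has not turned the uracils into thymines, I will use a polymerase that reads through uracil and avoid any library preparation step that removes it.
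3. I will Sanger sequence a few known targets from these samples, simply to confirm that there is enough signal to justify making libraries.
4. I will sequence to about 100-fold depth and call C-to-T and G-to-A changes present in all three replicates. Anything in the controls comes out, and I will be wary of sites that also turn up with unrelated regulators.
5. I will look for a motif in windows extending 100 bases each way from promoter edits, then pass new candidates on for binding assays.

In the write-up, I will note that the map describes starved cells. A silent promoter may offer too little single-stranded DNA to be edited even when it is bound, and the percentages will not tell me how tightly the activator binds.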